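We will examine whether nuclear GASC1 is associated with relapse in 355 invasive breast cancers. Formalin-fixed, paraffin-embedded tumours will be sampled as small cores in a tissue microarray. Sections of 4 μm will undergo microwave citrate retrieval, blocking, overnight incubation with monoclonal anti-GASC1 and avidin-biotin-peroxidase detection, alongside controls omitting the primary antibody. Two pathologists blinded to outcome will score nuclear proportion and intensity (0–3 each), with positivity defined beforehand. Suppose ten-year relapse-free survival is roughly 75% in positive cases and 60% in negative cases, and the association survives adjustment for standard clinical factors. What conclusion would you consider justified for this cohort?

The first consideration is whether the brown signal represents GASC1. Citrate retrieval can expose endogenous biotin, which avidin-based detection then reports. To create this association, that background would have to misclassify many tumours in a way related to outcome. It is predominantly cytoplasmic, however, whereas scoring is nuclear, and the controls omitting primary antibody would reveal it. Those controls cannot exclude cross-reaction by the antibody itself, but that would affect the molecular identity of the marker without removing its association with relapse.

Small cores can also miss patchy expression, and variable fixation can weaken staining. Errors unrelated to outcome would generally blur the groups together. Manufacturing a 15-point gap would require substantial antigen loss concentrated in patients who later relapse, beyond what the clinical adjustment captures, and nothing described suggests that pattern.

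The direction might seem surprising for a histone demethylase with proposed oncogenic roles, but a protein can contribute to tumour development and still mark a less aggressive or more treatment-responsive subset. It gives no reason to reverse the reading.

The justified conclusion is that nuclear GASC1 immunoreactivity is associated with better relapse-free survival in this cohort, independently of the clinical factors included in the model. Negative cases have about a 40% ten-year event risk against 25% for positive cases, corresponding to a rough unadjusted hazard ratio of 0.56 for positivity if hazards are proportional. This supports GASC1 staining as a favourable prognostic marker here, without showing that the protein prevents relapse or predicts benefit from a particular treatment.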